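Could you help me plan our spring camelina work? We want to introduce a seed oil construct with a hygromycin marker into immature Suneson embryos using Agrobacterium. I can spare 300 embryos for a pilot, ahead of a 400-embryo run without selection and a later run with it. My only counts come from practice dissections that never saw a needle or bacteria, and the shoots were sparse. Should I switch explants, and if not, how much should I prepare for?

Keep the embryos until you have seen them pricked and inoculated together. That treatment can yield around five times as many shoots as untreated embryos, and more than twice as many as pricked ones, although bacteria without wounding appear to add nothing. This is an early finding that may not hold for your line and strain, so use the pilot to test it.

1. Collect mid-walking-stick embryos (1.2–1.6 mm, 12–14 days after pollination) and give them three days of pre-culture.
2. Split your 300 into five groups, each with three dishes of 20: untreated, pricked, inoculated, pricked with inoculation, and pricked with mock inoculation. The mock separates the bacteria from the medium and handling. Protect the pricked, inoculated group if you lose material.
3. In the wounded groups, pierce each hypocotyl three to five times with a 0.3 mm needle just before immersion.
4. Use Agrobacterium at OD600 0.3–0.6 with 150 µM acetosyringone, omitting the bacteria for the mock. Hold a 450 mbar vacuum for three minutes, vent slowly, leave for twelve minutes and blot.
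5. Co-cultivate in the dark at 21°C for 48 hours.
6. Allow four weeks on initiation medium, two on elongation medium and four on rooting medium. All groups get 150 mg/L Timentin, and none gets hygromycin.
7. Work out adventitious shoots per starting embryo for each dish, and see whether the gain from inoculation is larger after pricking.

For the unselected run, multiply 400 by your combined yield. Provisionally allow for 1,200 shoots, but count again at elongation before making rooting medium.

Do not carry the boost into the selected run. With hygromycin at 50 mg/L for two weeks, 25 mg/L for two more and none thereafter, expect roughly one PCR-positive plant per seven embryos. Test every plant, as three quarters or more are likely to be negative.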